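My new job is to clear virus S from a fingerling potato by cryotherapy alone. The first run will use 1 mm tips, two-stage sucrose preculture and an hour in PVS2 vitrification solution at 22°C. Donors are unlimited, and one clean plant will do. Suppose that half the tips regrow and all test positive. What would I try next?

I'd be looking at a killing step that much of the tissue tolerates. When a filter is that forgiving, repeating it tends to let the same things through. Probably the solution would be protecting infected cells around the meristem, and another identical run would waste three more months.

My instinct would be to cut the time and let ice do more, but that is known to cost shoots without removing this virus. Edging up to 90 minutes doesn't help either. What little evidence there is favours going much further, until regrowth falls to 3–5%, and still freezing, because the long soak by itself cures nothing.

So I'd freeze small lots after 120, 135 and 150 minutes and pick the time giving a few percent organized shoots. At perhaps one clean plant in 60 tips, I'd then cut 240, testing by RT-qPCR at three months and after another three in the greenhouse.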